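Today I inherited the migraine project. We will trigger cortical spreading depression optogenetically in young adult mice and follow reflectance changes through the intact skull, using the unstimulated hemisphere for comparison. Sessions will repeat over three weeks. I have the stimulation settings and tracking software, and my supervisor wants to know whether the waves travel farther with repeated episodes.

A rushed map could show waves stopping where my window is merely opaque. Self-setting cyanoacrylate and methacrylate tend to leave such patches for good. I'll therefore mount a coverslip on liquid NOA61, work out all bubbles under magnification, and only afterward UV-cure it with the eyes covered.

The bone needs no chemicals, since EDTA makes vessels no easier to measure and urea/detergent transparency generally decays over weeks. Because this adhesive hasn't worked equally well everywhere, I'll check weekly vessel images for blind areas before trusting any wave boundary.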